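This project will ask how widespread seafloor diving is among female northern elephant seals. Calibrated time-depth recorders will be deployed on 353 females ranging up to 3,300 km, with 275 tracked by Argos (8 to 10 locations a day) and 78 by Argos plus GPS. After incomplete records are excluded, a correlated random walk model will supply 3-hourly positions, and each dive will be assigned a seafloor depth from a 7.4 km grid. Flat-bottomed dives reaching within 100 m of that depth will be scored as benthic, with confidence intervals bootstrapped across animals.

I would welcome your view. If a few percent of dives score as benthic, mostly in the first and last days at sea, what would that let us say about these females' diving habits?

I picture a female leaving the beach. She first crosses a shelf less than about 200 m deep, where the bottom cuts her dives short and following it may help her avoid predators. Within hours to a day or so, she passes the slope. For weeks or months she then dives roughly every 20 to 25 minutes, typically to 400 to 600 m, with kilometres of water beneath her, until she crosses the margin again coming home.

Could I be placing her over the wrong seabed? She surfaces only briefly, so Argos fixes are often poor, and interpolated positions might be off by roughly several to ten kilometres. Near a canyon or the shelf edge, that error and the coarse grid could misclassify dives and shift her apparent shelf crossing by hours. Offshore, however, I would usually have to move her tens to hundreds of kilometres to put the bottom within reach. The likely error cannot conceal extensive benthic diving there, and the 78 GPS animals provide a check at the margin.

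I also wonder what she is doing when a dive qualifies. On the shelf, 100 m covers much of the water column, so a level dive could count without reaching the bottom. That would make true benthic diving somewhat rarer, leaving the overall pattern intact. Even on the bottom, she could simply be travelling.

I would conclude that these females are overwhelmingly pelagic divers, with near-bottom diving a small component concentrated around departure and return, most plausibly during shelf transit. Many females could do it briefly even though few dives qualify, so I would report the proportion of animals alongside the proportion of dives, noting any that persist along margins or over seamounts. The records alone would not establish seafloor feeding.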